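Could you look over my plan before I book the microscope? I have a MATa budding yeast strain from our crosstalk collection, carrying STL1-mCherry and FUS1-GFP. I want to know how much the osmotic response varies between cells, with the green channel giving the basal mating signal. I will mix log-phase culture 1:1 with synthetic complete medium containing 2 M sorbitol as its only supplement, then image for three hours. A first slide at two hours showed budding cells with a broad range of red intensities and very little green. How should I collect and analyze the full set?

Go ahead with sorbitol. The time to worry about it is when cells receive mating pheromone as well. That combination can kill a substantial share of them, and the dead cells can fluoresce red and pass for stress responders, which makes KCl the better choice in such experiments. Your strain carries a mating reporter, but you are adding no alpha factor. Yeast normally tolerate 1 M sorbitol alone, so you have no reason to switch.

Split one culture, giving half the sorbitol medium and half an equal volume of plain medium. Image both before mixing and about every fifteen minutes afterward, keeping exposures fixed and below saturation. Include the reporter-free parent to measure autofluorescence.

Outline cells in brightfield, discard debris and unfocused objects as usual, and subtract background. For several hundred cells per time point, plot the red distribution and calculate its standard deviation divided by its mean. Repeat with independent cultures. You can read the spread as variation in reporter expression, and low green is expected without pheromone.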